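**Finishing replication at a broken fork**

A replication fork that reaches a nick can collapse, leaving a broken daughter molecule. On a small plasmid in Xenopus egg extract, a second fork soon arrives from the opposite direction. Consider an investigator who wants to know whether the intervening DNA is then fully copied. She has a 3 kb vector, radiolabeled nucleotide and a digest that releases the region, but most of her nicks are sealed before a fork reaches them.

The way the nick is maintained can decide the answer. Tandem Cas9 nickase targets are an attractive remedy for resealing, yet a five-target array can hold synthesis at the unrepaired level despite efficient collapse. Persistent Cas9 binding is the probable explanation, although this is not established.

The preferred substrate separates nick formation from nick protection.

1. Build a 23 bp repeat array in which six tet operators flank five Nb.BsmI sites, all nicking the same strand.
2. Nick in vitro and gel-purify the open circles to remove the enzyme.
3. Incubate with Tet repressor for one hour, and supplement the extract with it. Prepare a repressor-free control.
4. Determine collapse from early linear and circular monomers as f = 2L/(L + C).
5. Recover two-hour products with phenol–chloroform and digest them. Normalize the spanning fragment, including slightly shorter forms, to a reference fragment and the control.

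A value above 1 − f/2, after allowance for replication efficiency, indicates completion, though not necessarily accurate repair. Experiments that require Cas9 should use one target, a nuclease-dead control and roughly six replicates, with the same baseline calculation.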